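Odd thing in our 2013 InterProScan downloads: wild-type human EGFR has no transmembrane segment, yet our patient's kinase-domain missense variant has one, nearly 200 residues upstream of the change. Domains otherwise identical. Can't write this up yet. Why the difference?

Almost certainly the wild-type result is missing its transmembrane prediction. Normal EGFR has a helix at about residues 646 to 668 in precursor numbering. That fits the segment you see, being roughly 200 residues upstream of a position such as L858. A substitution that far away wouldn't create it.

The possibilities, likeliest first, are:

1. The wild type matched UniProt exactly. Around 2013, web InterProScan could silently omit helices for such sequences, even with every analysis selected, probably because it returned stored matches that excluded licensed predictors such as TMHMM. Changing one residue, as your variant does, forces a fresh calculation.
2. The searches used different settings or versions. InterProScan 4 and 5 overlapped around 2013. Compare dates, formats and any headers, and look for TMHMM or Phobius in the analysis column of each raw file. If the wild type also lacks its signal peptide, that group of predictors was probably left out, through either settings or stored matches.
3. The wild-type output was filtered. Helix predictions have no InterPro accession, so keeping only integrated entries removes them while preserving the domains. Go back to the unfiltered download if you have it.

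The fix is the same for all three. Take UniProt P00533, introduce your substitution, and submit both sequences directly to DeepTMHMM. Both should show the same helix. If they don't, align the inputs and confirm that each has 1,210 residues and that they differ at just one position. Current InterProScan may be unaffected, which you can check by submitting both in one job with transmembrane prediction enabled.

For the write-up, use the rerun, give the version and date, and, once confirmed, report predicted topology as unchanged. Base any functional argument on the residue's place in the kinase structure and on ClinVar, COSMIC and published assays. State your numbering too, because older papers and many structures omit the 24-residue signal peptide, so L858 appears as L834.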